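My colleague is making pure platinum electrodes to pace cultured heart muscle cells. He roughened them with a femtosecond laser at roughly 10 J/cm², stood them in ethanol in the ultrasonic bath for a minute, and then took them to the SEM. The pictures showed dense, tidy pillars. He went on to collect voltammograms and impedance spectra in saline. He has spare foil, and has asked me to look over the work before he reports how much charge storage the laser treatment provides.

His measurements describe what survived the bath, which may be less than the laser created. On Pt-10Ir textured at this fluence, a minute of sonication can knock 5–10 µm fragments from the texture, reducing charge storage and capacitance. Plenty of structure remains, so his pictures, all taken after cleaning, cannot reveal a loss. Steady readings after further sonication would also miss early damage.

A CO₂-snow jet generally keeps more performance with comparable stability, while still dislodging pieces of up to 2–4 µm. That guidance rests on limited evidence from the alloy and is untested on pure platinum, so I recommend this check.

1. Prepare fresh electrodes, with at least three each for no cleaning, sonication, snow after lasing and snow during lasing. Fix them firmly, with the nozzle directed at the laser spot about 30° from the stage.
2. Measure the laser energy transmitted through the jet. Simultaneous spraying lowers effective fluence by around a sixth and smooths one flank of the pillars, but can work better at high fluence.
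3. Most importantly, image identical sites before and after cleaning, at about 1,000×, 5,000× and 20,000×, and size any missing features. Select the gentlest nozzle distance and spray time that remove the nanoparticles. Judge simultaneous spraying against separate parts.
4. Apply 45 voltammetry cycles in phosphate-buffered saline, at 50 mV/s between −0.6 and 0.8 V versus Ag/AgCl.
5. Take SEM pairs at 0° and 15° before and after cycling. Root-mean-square height and developed area ratio (true area over projected area, minus one) should shift far less than on uncleaned parts. Where deep texture defeats reconstruction, as is likely here, compare the images directly, allowing for gray saline residue.
6. Choose among stable groups using ∫|I|dt per cycle and Randles capacitance, each divided by geometric area. Do not rely on 1 kHz impedance, which discriminates poorly, or aim for uncleaned values, which include unstable particles.

Durability during prolonged pacing needs its own test.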